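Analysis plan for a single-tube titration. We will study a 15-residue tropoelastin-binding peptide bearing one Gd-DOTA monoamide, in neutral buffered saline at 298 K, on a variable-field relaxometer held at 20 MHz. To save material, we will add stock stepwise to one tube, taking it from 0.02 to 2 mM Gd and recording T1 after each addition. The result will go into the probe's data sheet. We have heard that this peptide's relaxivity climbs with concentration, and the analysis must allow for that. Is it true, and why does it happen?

Yes. Under these conditions r1 roughly doubles between 0.02 and 2 mM, whether those concentrations are reached in one tube or in several. The likeliest explanation, inferred from the relaxation behaviour, is that the peptide associates with itself as it becomes more concentrated. Larger assemblies tumble more slowly, and slower tumbling raises r1 at 20 MHz. A straight line through 1/T1 against concentration is governed by the last additions and can overstate the dilute value by about twofold.

The analysis will proceed as follows.

1. We will assay the stock for Gd and calculate each concentration from the total volume in the tube after that addition.
2. We will run three independent titrations, each including points near 0.02, 0.2 and 2 mM, along with replicate buffer blanks.
3. We will titrate plain Gd-DOTA through the same concentrations as a control.
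4. For every point we will calculate r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd. This is the central step, since it exposes the change that a slope conceals.
5. We will give the first addition and the blanks the most care. At 0.02 mM the probe adds so little to the buffer's rate that 1% errors in the rates become roughly 5% in r1, and a biased blank produces a false trend.
6. We will plot r1 against concentration for both compounds. A rise confined to the peptide will count as real. Drift in both will send us back to the blank and the added volumes.
7. Before naming aggregation as the cause, we will test for free Gd and look for assemblies by diffusion NMR or light scattering.

We will quote a single slope only if r1 is constant within error. For the rise we expect, the data sheet will carry the full curve, with a concentration beside every value.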